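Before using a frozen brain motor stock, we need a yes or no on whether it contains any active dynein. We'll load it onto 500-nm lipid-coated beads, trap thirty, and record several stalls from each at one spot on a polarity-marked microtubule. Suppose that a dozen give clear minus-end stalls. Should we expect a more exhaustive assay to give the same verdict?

Each bead's readings come from a single starting position, and such repeats can miss what another start would show. Here, motors outside the contact patch can go undetected, probably because the bead can't rotate freely. Some of your plus-moving beads may therefore carry dynein as well.

That would matter if you were claiming that a motor was absent, or estimating how many beads carry it. You're asking only whether the stock has any. Overlooking dynein on some beads cannot undo its clear activity on others.

Expect the same verdict. Run the single placements as planned, and accept clear minus-end stalls as your yes.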